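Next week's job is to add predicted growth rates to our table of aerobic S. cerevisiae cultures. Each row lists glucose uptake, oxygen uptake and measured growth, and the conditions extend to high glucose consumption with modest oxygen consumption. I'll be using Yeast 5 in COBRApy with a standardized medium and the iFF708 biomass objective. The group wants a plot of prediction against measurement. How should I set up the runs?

Those glucose-heavy rows make me check the release number. With this medium and objective, Yeast 6, Yeast 7 and iAZ900 overpredict aerobic growth at high glucose-to-oxygen ratios, even with both uptakes constrained. A high-flux loop runs through a mitochondrial aspartate transport reaction, and in those three models I would close it as a matter of course.

Mine is Yeast 5. It contains the reaction, `r_1117`, but containing it isn't enough to cause the trouble. Under these conditions Yeast 5 correlates well with measured growth using just the two uptake constraints, and blocking the reaction leaves those predictions unchanged. The ordinary procedure is the right one.

1. I'll load the model and confirm that the standardized medium is applied and that the iFF708 biomass reaction is the active objective.

2. I'll express both uptake columns in millimoles per gram dry weight per hour, and read the exchange equations to see which sign means uptake in this file.

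3. For each row, I'll constrain glucose and oxygen to that culture's measured values. This is the step that matters most here. If I supplied glucose alone, predicted growth would be linear in uptake, and measured growth isn't.

4. I'll maximize growth, confirm that the solver reports an optimal solution, and write the value into the table. Both constraints get reset before the next row so that no culture inherits another's oxygen rate.

5. I'll plot predicted against measured growth, add the line of equality and calculate the correlation. The legend will give the release, medium and objective so that someone else can repeat the calculation.

Nothing in this job calls for a network edit or a new ATP maintenance value. I'm running Yeast 5 with the two measured constraints and `r_1117` open.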